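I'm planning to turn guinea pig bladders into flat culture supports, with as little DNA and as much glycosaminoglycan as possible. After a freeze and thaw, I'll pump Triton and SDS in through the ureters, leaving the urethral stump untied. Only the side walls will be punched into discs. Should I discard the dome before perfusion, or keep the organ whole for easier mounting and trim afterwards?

The timing of that cut decides whether you perfuse an open sleeve or inflate a pouch. Where liquid enters a soft chamber more easily than it leaves, the wall stretches and spent solution lingers.

With the dome on, everything must squeeze through the stump. In rats, this costs most of the glycosaminoglycan and leaves at least twice the DNA, probably through strain and redeposition. Guinea pig bladders may behave alike, so easier mounting could cost you both goals.

Take the dome off first, cannulate both ureters, and let the cut end drain without backpressure. Enlarge it if the organ swells. The rat flow rate of 3 ml/min isn't validated for your species, so pilot a few opened bladders beside whole ones, comparing DNA and glycosaminoglycan per dry weight with native wall before you punch the full set.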